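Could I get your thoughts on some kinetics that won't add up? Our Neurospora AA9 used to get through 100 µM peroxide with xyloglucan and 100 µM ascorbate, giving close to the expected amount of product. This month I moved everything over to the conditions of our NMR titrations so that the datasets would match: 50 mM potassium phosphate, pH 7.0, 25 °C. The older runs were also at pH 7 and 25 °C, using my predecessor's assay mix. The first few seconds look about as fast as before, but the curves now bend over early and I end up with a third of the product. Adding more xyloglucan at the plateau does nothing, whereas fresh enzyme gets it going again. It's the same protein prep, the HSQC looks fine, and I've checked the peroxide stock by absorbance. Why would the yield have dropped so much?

Your enzyme is most likely inactivating sooner in the new mix, and I'd suspect the change to phosphate first. The unchanged initial rate says it starts out healthy, while the restart with fresh enzyme shows that peroxide, ascorbate and substrate remain. Each molecule is simply completing fewer turnovers. A good HSQC of the stock wouldn't reveal damage that happens during the reaction.

1. Phosphate can shorten the life of some AA9s during peroxide-driven turnover, though the mechanism is unsettled and each enzyme needs testing. It can also slow copper reduction, but one reduction supports many cleavages, so the initial rate can look normal while ascorbate and substrate are plentiful. Look up your predecessor's exact recipe, including salts and additives, and return to it or try 50 mM MOPS at pH 7.0.
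2. The xyloglucan or enzyme concentration may have changed with the recipe. Substrate protects the reduced enzyme from peroxide, and adding it at the plateau can't revive dead protein, so that test doesn't exclude this. Try doubling it from the start, and add ascorbate last.
3. The NMR buffer may contain something extra, such as EDTA, azide or trace metals. Make fresh phosphate without additives and treat it with Chelex.

In one afternoon, you can compare the old mix, the NMR buffer, clean phosphate and the old mix plus 50 mM phosphate, with identical enzyme, substrate and pH. If every phosphate reaction stops early, phosphate is responsible. If only the NMR buffer fails, suspect its additives or contaminants. If the old mix plus phosphate works but both plain phosphate buffers fail, you've lost a protective ingredient, possibly the old buffer itself. If all four fail, check the xyloglucan and your order of addition. Prepare product standards in each buffer, since phosphate can affect detection.

If you must keep phosphate, use more enzyme or add peroxide in 10 to 20 µM portions. Report initial rate and total turnover separately, naming the buffer, since no single factor corrects both. Otherwise, repeat one titration in the old buffer. If binding is unchanged, you can justify comparing the binding data across buffers, but reduction rates and enzyme lifetime need measuring in each.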